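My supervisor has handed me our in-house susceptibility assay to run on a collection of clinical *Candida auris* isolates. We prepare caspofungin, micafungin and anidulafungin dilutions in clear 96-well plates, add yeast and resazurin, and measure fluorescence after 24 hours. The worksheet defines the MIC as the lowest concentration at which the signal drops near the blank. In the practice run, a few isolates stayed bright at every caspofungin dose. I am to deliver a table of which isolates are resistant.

What is this reader actually measuring? It detects reduced resazurin, so it tells me about metabolism, just as the pink on a YeastOne plate does. Wild-type cells held in check by caspofungin can go on reducing dye. A uniformly bright row could therefore belong to either a wild type or a mutant, and the worksheet would call both resistant.

For those rows, I need to look at the yeast itself. Using a magnifying mirror, I'll compare each well with the no-drug well and write down the lowest dose at which growth is down by about half, labeling it a growth endpoint. I'll call it off-scale only if growth never falls that far.

Micafungin and anidulafungin stay on the dye endpoint, since growth reading risks overlooking mutants there. Either one above 0.25 mg/L earns *FKS1* sequencing, and caspofungin never decides alone.

That number comes from limited YeastOne experience and may shift in our assay. Before filling in the table, I'll run known mutants and wild types alongside reference microdilution, with a colleague reading blind.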